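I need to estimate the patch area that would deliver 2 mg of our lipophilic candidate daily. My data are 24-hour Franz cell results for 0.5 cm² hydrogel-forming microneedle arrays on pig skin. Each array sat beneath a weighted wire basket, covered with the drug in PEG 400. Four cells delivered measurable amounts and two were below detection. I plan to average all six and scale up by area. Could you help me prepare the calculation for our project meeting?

Hold off on sizing, because that average may partly measure how often your arrays stayed in. A basket can let needles lift before skin water swells them, and PEG 400 will not do the swelling instead. Counting two such failures among six cells would inflate your area by half. Simply dropping them is also unsafe, since other arrays may have partly lifted.

Check any dismantling records for unswollen needles above an imprint, then repeat the experiment. Attach skin beneath a 0.5 mm spacer ring, support it on dental wax, and press the array in for 30 seconds. Place a rigid open steel grid over it and clamp donor, grid, spacer and skin to the receiver. Add about 1 mL of formulation afterwards. This setup is not widely validated, so pilot the swelling clearance and verify that every array ends up swollen and embedded.

Subtract delivery in needle-free controls, then calculate area as 0.5 cm² × 2 mg ÷ mean milligrams delivered in 24 hours. Treat this as a provisional in vitro estimate.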